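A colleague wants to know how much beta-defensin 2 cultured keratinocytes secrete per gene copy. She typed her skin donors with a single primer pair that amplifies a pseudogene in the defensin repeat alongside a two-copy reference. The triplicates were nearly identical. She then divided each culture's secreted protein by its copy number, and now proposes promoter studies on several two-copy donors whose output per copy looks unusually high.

Check the denominator before studying promoters. A variant under a pseudogene primer can hide one repeat while its defensin gene keeps working. Three copies then read as two in every replicate, inflating output per copy by half.

Retype all the donors at several sites in the functional genes, using multiplex ligation-dependent probe amplification or about three ratio assays with separate primer sites and references. Look for donors who read one lower only in the original assay, and recalculate using confirmed counts. Meanwhile, label these donors "2 detected, 3 not excluded" and treat their high output as provisional.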